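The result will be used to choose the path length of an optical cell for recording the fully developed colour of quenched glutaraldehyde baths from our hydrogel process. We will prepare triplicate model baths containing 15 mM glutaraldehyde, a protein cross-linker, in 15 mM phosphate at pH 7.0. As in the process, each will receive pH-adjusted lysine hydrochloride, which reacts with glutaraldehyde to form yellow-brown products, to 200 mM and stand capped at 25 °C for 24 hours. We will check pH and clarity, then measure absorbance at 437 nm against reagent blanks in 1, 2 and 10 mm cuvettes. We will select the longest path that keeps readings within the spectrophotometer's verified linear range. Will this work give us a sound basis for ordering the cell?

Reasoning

Glutaraldehyde and lysine give a mixture of coloured products, so I cannot predict the absorbance from a single extinction coefficient. That does not undermine the comparison, because absorbance still scales with path length for any given clear mixture. The three cuvettes span a tenfold range. If the instrument were linear to an absorbance of 2, for example, they would accommodate baths reading up to 20 per centimetre. An even darker bath would be obvious from the readings before any money was spent.

The modest buffer gives me more pause. At pH 7 most lysine amino groups are protonated, and their reaction with aldehydes releases protons. There are 30 mM aldehyde groups against 15 mM phosphate, and lysine buffers poorly near neutrality, so the pH could fall and slow the browning. That would matter if the aim were the colour yield at constant pH. Here the aim is to imitate a process bath receiving the same quench, so the drift belongs in the model, and the pH check will record it.

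Next I wonder whether 24 hours is long enough. Lysine is in roughly thirteenfold molar excess over glutaraldehyde, which favours thorough quenching, although secondary browning can continue after the free aldehyde has gone. An arbitrary early reading could therefore lead to a cell that is too long. However, this is the process's own holding time, at the same temperature and likewise capped. The colour reached at that point is the finished colour the cell has to record.

Finally, polymeric products could scatter light and inflate the apparent absorbance. Excess lysine favours small, charged, soluble products, there is no protein in the model to precipitate, and clarity is being checked. Reagent blanks account for background colour, while readings at three lengths would reveal any flattening from stray light.

I think this is very likely to give a sound basis for the order. Run it as planned and choose the longest path that stays within the verified range.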